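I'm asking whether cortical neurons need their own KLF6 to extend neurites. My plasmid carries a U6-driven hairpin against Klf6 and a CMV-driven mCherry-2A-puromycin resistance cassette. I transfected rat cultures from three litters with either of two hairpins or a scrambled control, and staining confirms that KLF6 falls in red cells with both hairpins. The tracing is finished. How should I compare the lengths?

Use the ordinary comparison. A 2A linker becomes a concern when KLF6 itself is expressed as KLF6-2A-mCherry, which can remove most of its growth effect. That calls for untagged KLF6 and a separate reporter, at one part reporter to four parts test plasmid. Your linker only joins two markers, and all the KLF6 comes from the neurons' own gene, so nothing needs rebuilding. Average the red neurons' lengths by condition within each litter, compare each hairpin with the scrambled control while pairing by litter, and check that the two hairpins agree.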